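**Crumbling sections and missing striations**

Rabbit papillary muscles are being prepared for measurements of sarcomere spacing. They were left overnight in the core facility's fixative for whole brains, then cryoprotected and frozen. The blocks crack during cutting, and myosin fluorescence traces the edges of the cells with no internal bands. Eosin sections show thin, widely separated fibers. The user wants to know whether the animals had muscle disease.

**Likely explanation.** Suspect the preparation before diagnosing disease, and find out whether the facility uses 9% glyoxal with 8% acetic acid. That mixture suits brain but makes mouse myocardium brittle, abolishes sarcomere labeling and can reduce fiber area by roughly a third. Myosin at the cell perimeter is itself a warning of artifact. Changing the blade or raising the antibody concentration will not reverse such damage.

**Action.** Start over with fresh muscle in acid-free, ethanol-free 3% glyoxal. The stock needed equals the final volume × 3 ÷ the stock percentage, so 40 mL takes 3 mL of 40% glyoxal and 37 mL PBS. Fix overnight at 4°C, wash, and pass through 15% and then 30% sucrose for a night apiece before sectioning. Permeabilize and stain, looking for regular myosin bands and, with eosin, closely packed fibers.

**Caution.** This advice draws on a small amount of mouse work. Check it in rabbit alongside brief and overnight paraformaldehyde, and test acid and ethanol one at a time before allowing either back into the recipe.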